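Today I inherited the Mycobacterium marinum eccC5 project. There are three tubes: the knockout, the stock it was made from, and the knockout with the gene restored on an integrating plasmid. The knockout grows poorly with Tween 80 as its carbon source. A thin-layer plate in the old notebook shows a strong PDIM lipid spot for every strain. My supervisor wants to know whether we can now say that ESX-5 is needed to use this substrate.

Why is this knockout alive? Losing eccC5 usually takes a leaky envelope, and those spots exclude just one way of getting one. I need to measure the barrier itself. I'll plate all three strains in triplicate, with discs holding 200 µg ampicillin and 25 µg clavulanic acid. If the knockout's zone is oversized and stays so with the gene restored, I'll check that PE_PGRS secretion has returned. If it has, I probably have an unrelated envelope defect. I can then claim only what complementation rescues, and only in this leaky background.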